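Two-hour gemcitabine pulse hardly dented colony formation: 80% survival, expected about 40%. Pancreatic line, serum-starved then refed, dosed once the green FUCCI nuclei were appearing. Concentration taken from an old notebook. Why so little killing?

Most likely you dosed before most cells were replicating. A short gemcitabine pulse mainly kills cells in S phase, and the first green nuclei are only the front runners. Green also reports APC/C-Cdh1 switching off, which can slightly precede DNA synthesis after starvation. That may not hold in your line, but timing by EdU covers it either way.

I'd check these in order:

1. Find the real S phase peak. Give 20-minute EdU pulses every three hours from about 12 to 30 hours after refeeding, then dose at the peak. If only a quarter of cells were replicating during your pulse, 80% survival is about right.
2. Recalibrate the dose. Pancreatic lines vary widely, and the notebook value may come from a 24 to 72 hour exposure. Try two-hour pulses from 10 nM to 10 µM in half-log steps, using fresh stock.
3. Check the plating. If cells divided or clumped between seeding and dosing, one survivor can rescue a colony. Treat first, then replate counted single cells, normalising to starved and refed vehicle controls.

To separate timing from dose, run the titration at your original time and at the EdU peak, with an asynchronous culture alongside. Better killing at the peak points to timing, while weak killing at your old concentration in all three points to dose.

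If the release never gets much over half the cells into S together, use a 24-hour exposure and retitrate.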